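"The knockout responds normally, so the gene is irrelevant." That quick verdict can be wrong when mice receive a protein heavily decorated with a chemical label. Label-specific B cells are driven so strongly that they can scarcely gain further on their rivals. Only lighter decoration exposes the gene's effect on the contest. In general, a response pressed against its upper limit hides changes in the things that control it.

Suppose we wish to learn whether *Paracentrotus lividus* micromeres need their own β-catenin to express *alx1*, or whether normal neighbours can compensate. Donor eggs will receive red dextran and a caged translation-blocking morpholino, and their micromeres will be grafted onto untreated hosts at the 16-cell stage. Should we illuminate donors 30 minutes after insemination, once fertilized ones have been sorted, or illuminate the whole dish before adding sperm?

The first schedule allows a period of strong input before the intervention begins. The burst of β-catenin translation at fertilization is the counterpart of the heavy decoration, and *alx1* activation is the response with no room to rise. The micromeres could carry finished protein, or a programme it had already started, into the host, beyond the morpholino's reach, and their expression could be mistaken for rescue by neighbours. Whereas the immunologist lowers a density, we must move the block earlier.

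Choose illumination before fertilization. Skeletogenic genes in this species require β-catenin, but about 20 minutes of its translation is sufficient for roughly control qPCR levels in intact embryos. Both schedules would yield animalized donors, so morphology cannot certify the graft. Keep some donor siblings intact, and confirm at about 10 hours that they lack *alx1* before attributing any expression in grafted cells to the host.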